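When does a promising sign fail to deliver?

After certain drug treatments, Leishmania parasites exclude a dye that marks dead cells, yet their cultures mostly fail to regrow. Keeping a membrane intact demands less than dividing. Recovery differs between lines for unknown reasons and has to be measured directly.

In the freshwater animal Hydra, gadolinium increases the cups with which cells engulf fluid, without detectably increasing dye-filled vesicles. The cups may stall, or the dye may be hidden. Both examples count a precondition as an achievement, and so overpredict the outcome.

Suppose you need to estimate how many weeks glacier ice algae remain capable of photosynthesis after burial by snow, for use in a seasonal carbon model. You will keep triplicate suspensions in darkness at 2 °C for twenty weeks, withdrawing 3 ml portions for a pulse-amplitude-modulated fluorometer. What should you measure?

Match the parts first.

| System | Promising sign | Outcome needed |
|---|---|---|
| Leishmania | Dye exclusion | Regrowth |
| Hydra | Cups | Filled vesicles |
| Algae | Dark-adapted Fv/Fm | Sustained electron transport |

The pattern, though not a shared mechanism, predicts that Fv/Fm could give your model too long an active period. Indeed, long-incubated ice algae can retain about 0.5, typical of active field populations, with no measurable transport. Unlike parasite regrowth, this outcome takes only minutes to test.

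Run a rapid light curve at the start and at every sampling, weekly at first. After at least five minutes of dark adaptation, apply nine 20-second steps up to about 3,500 µmol photons m⁻² s⁻¹. Calculate relative transport as 0.5 × irradiance × the yield measured in light. If there is no response, check the instrument with a filtered blank and active algae, then record transport as undetectable, which does not prove death. Count only dates with measurable transport as active. Where a curve is missing, record only that variable fluorescence remained.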